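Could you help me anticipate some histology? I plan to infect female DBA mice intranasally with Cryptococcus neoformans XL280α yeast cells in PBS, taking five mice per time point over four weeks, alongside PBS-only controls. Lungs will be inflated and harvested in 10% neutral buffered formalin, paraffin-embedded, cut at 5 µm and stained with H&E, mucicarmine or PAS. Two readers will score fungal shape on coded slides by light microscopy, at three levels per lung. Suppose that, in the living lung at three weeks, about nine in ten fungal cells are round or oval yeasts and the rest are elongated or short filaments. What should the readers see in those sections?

I'm asking myself what could change a cell's apparent shape between the living lung and the slide. Processing comes first. Formalin, dehydration and paraffin shrink tissue, and the watery capsule contracts considerably. Some cryptococci also collapse into cups or crescents. But the cell wall largely preserves the outline, and a dented yeast doesn't resemble a tube with parallel walls. To change the overall picture, processing would have to turn a substantial share of yeasts into convincing filaments, and I see no plausible way for it to do so. Prompt fixation also stops growth, so filaments shouldn't develop after harvest.

Then I think about the cut. A 5 µm section is about as thick as a small yeast is wide. A sphere looks round in any plane, while a filament cut across looks round and one cut obliquely looks oval. That will disguise some elongated cells, although their greater length also gives them more chance of meeting a section. Even if half were misread, the yeast fraction would move only from about 90% to 95%. Touching buds could occasionally be mistaken for short filaments, but their narrow necks should usually distinguish them.

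So at three weeks I expect the readers to see much what was there in life: roughly nine in ten profiles, perhaps slightly more, will be round or oval yeasts, with a small minority of elongated cells or short filaments. Many yeasts should be around 5 to 10 µm across, with some larger ones and some narrow-based buds, lying in alveolar spaces and inflammatory foci. They will be pale with clear halos on H&E, while mucicarmine will stain the capsule rose-red and PAS will outline the walls in magenta, making it the most useful for scoring shape. The PBS controls should contain no fungi, and clearly walled filaments in infected lungs can reasonably be read as growth in the host.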